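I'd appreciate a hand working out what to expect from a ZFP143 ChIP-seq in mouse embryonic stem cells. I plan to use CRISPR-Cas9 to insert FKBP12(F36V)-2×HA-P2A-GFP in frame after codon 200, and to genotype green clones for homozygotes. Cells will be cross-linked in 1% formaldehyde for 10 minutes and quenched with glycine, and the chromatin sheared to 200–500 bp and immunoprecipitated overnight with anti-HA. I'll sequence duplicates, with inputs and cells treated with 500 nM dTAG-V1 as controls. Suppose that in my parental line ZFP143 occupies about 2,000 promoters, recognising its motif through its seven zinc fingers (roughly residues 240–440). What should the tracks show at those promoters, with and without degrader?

The FKBP12(F36V)-2×HA-P2A-GFP cassette is designed for the C terminus of a protein. It relies on the whole coding sequence lying upstream, because ribosomal skipping at P2A separates everything before it from everything after. Insertion after codon 200 does not meet that condition, since the zinc fingers begin around residue 240.

The HA-tagged product would be residues 1–200 joined to the degron, with no DNA-binding domain. If GFP ends in a stop codon, the fingers are never translated. If the frame continues, they are made as a separate GFP fusion lacking both HA and the degron. Green fluorescence and correct genotyping would reveal neither problem, and homozygotes might grow poorly or be hard to recover.

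Some tagged protein could still reach promoters through failed skipping, provided there is no stop codon, or through contacts made by the N-terminal fragment. However, skipping at P2A is usually efficient, and indirect tethering is unlikely to reproduce motif-directed occupancy. Any subtle effect of the tag on binding is minor beside losing the fingers.

The tracks should therefore look essentially like input at the 2,000 promoters, both with and without dTAG-V1, apart from nonspecific open-chromatin signal or faint residual peaks. The degrader would remove a fragment that was largely unbound already. The cassette should instead go immediately before the native stop codon. Once an anti-HA blot confirms a full-length, degradable fusion, promoter peaks should appear in untreated cells and largely vanish with degrader.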